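In Arabidopsis roots, inducing ER-targeted mCherry in a group of cells also produces a weak halo in their neighbors. This signal is nuclear and cytoplasmic, and it fades with distance. Counting every red cell as expressing therefore risks drawing the domain too broadly. The likely but untested explanation is that source cells also make free mCherry, which moves between cells. It could come from an internal start codon, incomplete ER targeting, or later release by protein cleavage or escape from the ER.

1. When boundaries matter, define them with ER-targeted CFP driven by the same promoter. Induced alongside mCherry with 10 μM β-estradiol for 24 hours, it is detected only in the source cells while mCherry forms a halo, although the reporters may differ in sensitivity. Choose a line with clear CFP in the source cells, because some lines induce mCherry without detectable CFP.

2. Image wild-type roots at the same settings, and treat matching signal as background. The meristem autofluoresces in the CFP channel, which could hide faint signal there.

3. If you keep mCherry or work in another system, take thin confocal sections through the nuclei of dim cells at increasing distances from the source. Expose for the dim cells, and exclude those that match wild type. Count a clear ER network or ring around the nucleus as expression, even with some nuclear signal, allowing for protein inherited through division. Leave cells with only diffuse nuclear and cytoplasmic signal unassigned. This check detects the halo but cannot show its cause or exclude very weak expression.

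For tagged transcription factors, triple mCherry or double GFP is a workable way to obtain signal confined to the source cells, although neither is shown to be better than a single tag. Confirm that your fusion remains active. Removing mCherry's internal start codon is not an established fix, so repeat the check if you try it.

The halo is known for one estradiol-inducible mCherry cassette, with expression targeted to the epidermis and lateral root cap, endodermis or xylem pole pericycle. Whether it occurs with other mCherry constructs, weak promoters, direct expression from tissue promoters, or other organs and species is not established. Clear ER signal in an unexpected layer still counts as expression.

If you only need to confirm induction or locate bright source cells, keep ER-targeted mCherry. If your conclusion depends on where expression ends, use ER-targeted CFP and count only cells with clear ER signal.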